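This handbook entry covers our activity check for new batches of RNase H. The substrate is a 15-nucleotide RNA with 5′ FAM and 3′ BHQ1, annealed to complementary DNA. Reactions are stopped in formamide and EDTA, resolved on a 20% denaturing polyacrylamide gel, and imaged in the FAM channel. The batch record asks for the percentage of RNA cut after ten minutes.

1. Run no-enzyme and inactive-enzyme controls, because mobility is what identifies intact RNA. Its band may be more than half as bright as equimolar product, since BHQ1 can lose most of its quenching during the run. Chemical modification is the likely, though unproven, reason.
2. Load equimolar intact and fully cleaved standards beside the samples, because the remaining quenching depends on the probe and conditions.
3. Scan before staining and subtract background, so that only FAM signal counts.
4. Divide the cleaved standard's intensity by the intact standard's to obtain f. This step matters most. Never substitute a solution quenching ratio or FRET estimate, which can greatly overcount intact RNA and make a good batch look weak.
5. Record 100 × P/(P + f × S), where P is the product signal and S is the intact signal. Omitting f overstates cleavage somewhat, because some quenching survives.
6. Confirm that P + f × S is steady across equally loaded lanes, since cutting conserves the label. A rise with cleavage means f is too small. A fall means f is too large or RNA is being lost.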